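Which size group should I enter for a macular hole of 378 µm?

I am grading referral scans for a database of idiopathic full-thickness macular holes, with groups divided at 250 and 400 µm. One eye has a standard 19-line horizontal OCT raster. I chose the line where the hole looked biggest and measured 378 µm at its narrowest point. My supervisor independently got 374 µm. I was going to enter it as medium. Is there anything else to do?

I would enter, "The hole measures 378 µm on a 19-line horizontal raster and is probably large."

Minimum linear diameter means the smallest gap over depth in the meridian where the hole is broadest. You found the smallest gap, but your scan offered only one direction. Many holes are oval, and only about a quarter have their long axis near horizontal. You and your supervisor measured the same slices, so your agreement cannot reveal what those slices missed.

For a raster like yours, adding 45 to 50 µm gives a rough radial equivalent, here about 425 µm. Any reading within about 40 µm below either cutoff more likely belongs in the next group. Keep the word "probably", because the shortfall varies between eyes with a standard deviation near 60 µm.

If the patient can come back, a denser raster would only improve the centering. Do this instead:

1. Acquire about 24 radial sections, centered manually on the hole, while the fellow eye looks at a fixation target. Repeat any decentered acquisition.
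2. View them at 1:1 µm and identify the meridian with the widest opening.
3. Measure the shortest distance between the edges in that section, parallel to the pigment epithelium and away from any operculum. Use this value without correction.
4. Divide the gap at right angles to it by that value. A ratio close to one means the hole is round and direction hardly mattered.

For database quality control, regrade a masked sample after several weeks and plot differences against means. Twice the standard deviation of the differences should be around 25 µm for an expert, up to 60 µm for a trainee, and 60 to 80 µm between graders.

The offset has a narrow evidence base, so check the mean difference in your own eyes scanned both ways, and see whether it changes with size. Radial sizing is not proven to predict surgical results better. Keep the original 378 µm for any protocol or trial comparison based on horizontal scans.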